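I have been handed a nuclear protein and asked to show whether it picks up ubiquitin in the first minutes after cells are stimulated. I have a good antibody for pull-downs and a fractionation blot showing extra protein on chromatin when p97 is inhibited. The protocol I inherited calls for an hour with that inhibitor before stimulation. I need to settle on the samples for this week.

What does a sudden wave of modification need? It needs available ubiquitin, and an hour without p97 activity could leave much of that stuck in old conjugates. I might prevent more signal than I preserve. Swapping in MG132 would carry the same danger. The fractionation blot is no reassurance, because protein can pile up on chromatin with less ubiquitin attached.

My main samples will therefore be drug-free. I will take several early harvests around 15 minutes, denature at lysis, and digest with nuclease before the pull-down.

Other groups have had conflicting outcomes, so I should test the inherited schedule myself. At the peak time I will run vehicle, pretreatment, and drug added with the stimulus, each beside an unstimulated dish. That last schedule is only a reasoned guess and must beat vehicle to stay. My readout will be ubiquitin over recovered protein, with unstimulated vehicle set to one.

The shortage is also unproven, so I will blot for free ubiquitin and another induced substrate's conjugates. If pretreatment lowers both, I will favor general depletion.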